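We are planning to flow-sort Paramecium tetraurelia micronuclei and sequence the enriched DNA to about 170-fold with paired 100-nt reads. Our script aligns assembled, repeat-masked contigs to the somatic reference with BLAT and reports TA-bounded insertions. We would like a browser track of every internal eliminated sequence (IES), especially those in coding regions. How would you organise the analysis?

Keep your script, but give it an independent check. It will find most IESs and leave out something like 5%. The omissions include pairs with as little as one retained nucleotide between them, some in exons, along with nested elements and forms with alternative boundaries. Inspecting the accepted calls will not show you what is absent.

First, and most usefully, align the sorted-nucleus reads themselves to the somatic reference. An IES shows up as a position where many alignments terminate. At your depth, reasonable settings are more than about 16 terminations, coverage below 300-fold and a distance of more than 500 bp from either scaffold end. Make no demand for TA. It should turn up unprompted at about 99% of positions, which tells you the screen is working. Subtract the script's calls to obtain the read-only list.

Second, pick a few dozen entries from that list. For each, record whether the extra sequence is in a contig, whether it survives masking, how BLAT aligns it and what the filter does with it. Send known or simulated close pairs down the same route, with comparable single IESs as controls.

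Third, let those records select the repair. For sequence that never appears in a contig, begin by attempting a local assembly of the reads. If the records show pairs emerging as single rejected insertions, trial a rule that cuts each into two deletions with a retained spacer. Both must be TA-bounded, both should meet a working floor of 26 bp, and taking them out must give precisely the somatic sequence.

Fourth, make that rule earn its place. It has to retrieve the test pairs without cutting up the controls, and a sample of its real calls needs confirmation by spanning reads or by sequencing PCR products from a separate DNA preparation.

Publish two tracks, one of script calls and one of read-only candidates, and promote candidates only as they are resolved.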